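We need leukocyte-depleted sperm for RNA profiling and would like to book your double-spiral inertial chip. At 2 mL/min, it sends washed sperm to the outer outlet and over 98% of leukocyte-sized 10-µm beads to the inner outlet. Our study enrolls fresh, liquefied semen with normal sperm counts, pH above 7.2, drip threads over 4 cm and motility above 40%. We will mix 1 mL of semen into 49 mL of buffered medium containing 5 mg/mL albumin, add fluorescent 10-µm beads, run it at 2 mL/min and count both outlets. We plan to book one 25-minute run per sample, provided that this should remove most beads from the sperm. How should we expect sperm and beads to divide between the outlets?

Threads over 4 cm stand out, because normally liquefied semen falls in drops, with threads under 2 cm. These samples are abnormally viscous and elastic, whereas the chip's performance was established with washed sperm. Dilution leaves 2% seminal plasma, so we need to know whether that is enough to matter.

Viscosity alone probably is not. Semen ten times as viscous as water would end up only about 20% above the medium, which should barely shift focusing. Crowding is also negligible, since 100 million sperm per mL becomes two million, well under 0.1% by volume. Albumin is compact, and at 5 mg/mL it adds only a few percent to viscosity and almost no elasticity.

The long molecules that form threads are harder to dilute away. Assuming a channel roughly 100 µm deep and several hundred wide, 2 mL/min gives about half a meter per second and shear rates around 10,000 per second. Molecules that take longer than 0.1 milliseconds to relax will therefore stretch. A lasting thread suggests relaxation over perhaps a tenth of a second or more, and even a proportional fiftyfold reduction leaves two milliseconds, twenty times that threshold. These figures are rough, but elastic lift could plausibly compete with the balance of inertial lift and circulating flow that holds beads near the inner wall. It pushes particles toward mid-depth, where that circulation runs outward, carrying them toward the sperm outlet.

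We should expect sperm to leave mostly through the outer outlet, with a substantial risk that many, perhaps most, beads follow them. Poor depletion seems more likely than not, though we cannot predict the exact split. We should pellet and wash the cells to remove seminal plasma before resuspending them in the 50 mL, and count both outlets for one such bead-spiked sample before booking the series. The 25 minutes covers the run itself, so washing needs its own time.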